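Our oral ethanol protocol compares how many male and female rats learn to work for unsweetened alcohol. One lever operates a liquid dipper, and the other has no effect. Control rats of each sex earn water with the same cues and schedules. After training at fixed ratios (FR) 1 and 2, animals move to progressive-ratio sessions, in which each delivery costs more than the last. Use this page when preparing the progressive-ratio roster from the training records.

1. Calculate each sex's water-control limit over rolling three-session windows as mean deliveries + t × SD/√n, using the 95% confidence value of t for n controls and n − 1 degrees of freedom. Rats also work for water and cues, which a fixed cutoff ignores.
2. Roster every rat above that limit, including those below 2:1 active-to-inactive pressing. This is the essential step. Unselective pressing can earn plenty of cheap ethanol, and cutting these rats penalizes the sex that discriminates later.
3. Confirm that the ethanol is drunk, because deliveries otherwise overstate intake.
4. Record unselective rats as late acquirers if they reach 2:1 over a progressive-ratio window chosen beforehand, and keep their data. Ignore the delivery limit at this stage, because higher costs reduce consumption.
5. Record rats with low training intake or no eventual preference as non-acquirers, since acquisition needs both kinds of evidence.
6. Report proportions after FR 1, after FR 2, and with late acquirers, so that delays remain visible.
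7. Repeat the analysis without late acquirers and score controls on both criteria, because this rule rests on limited nicotine evidence.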